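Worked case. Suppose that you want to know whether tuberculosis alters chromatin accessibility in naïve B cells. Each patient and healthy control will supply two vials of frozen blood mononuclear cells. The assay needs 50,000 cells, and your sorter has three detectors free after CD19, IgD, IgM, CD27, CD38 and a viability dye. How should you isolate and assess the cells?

Begin with the distance between the category wanted and the property measured. Whenever a visible trait stands in for an unseen history, some individuals are misclassified. If their frequency depends on the condition being studied, their characteristics are mistaken for its effects.

Here IgD+ CD27− staining stands in for never having responded to antigen, but some memory cells stain that way too. A surplus in patients would produce memory-associated peaks, suggesting that tuberculosis remodels naïve chromatin.

The size of this risk is unsettled, and laboratories' experience is mixed. With computational gating of sequencing-based protein data, memory cells can make up some 30% of the gate, varying with disease. Sparse evidence suggests that fluorescence sorts from healthy adults are about 95% unmutated. The difference has no established explanation.

Start, therefore, with the conventional gate, and set aside an aliquot from every donor for receptor sequencing. Passing cells through the cytometer again tests only sorting accuracy. True naïve cells should have IgM/IgD receptors with essentially no mutations. Count mutations per sequence, because unswitched memory cells pass an isotype test.

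Use the spare detectors only if contamination is found. In that event, draw polygons around CD20-low/mid, CD24-low/mid, CD21-mid cells, and confirm that both groups still yield 50,000. This refinement has only computational backing, and leaves most contaminants and their association with disease in place. Compare memory content again afterwards, and test whether your differential peaks withstand adjustment for it.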